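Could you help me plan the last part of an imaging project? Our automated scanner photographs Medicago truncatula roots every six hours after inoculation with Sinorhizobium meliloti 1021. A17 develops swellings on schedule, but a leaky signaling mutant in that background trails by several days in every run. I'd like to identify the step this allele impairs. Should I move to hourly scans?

Add a second strain first. Strain 1021 suits A17 poorly and can exaggerate a weak allele's early delay even while wild type keeps time. Hourly scans would only measure that pairing more precisely.

Image both genotypes with 1021 and, in parallel, highly compatible S. medicae WSM419 at equal density. Continue through about day 18, recording swellings, white nodules and pink nodules separately. Test whether the gap between mutant and wild type changes with strain. Attribute defects shared across strains to the allele under your conditions. If the lag shrinks, report it as strain-dependent and look for later defects.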